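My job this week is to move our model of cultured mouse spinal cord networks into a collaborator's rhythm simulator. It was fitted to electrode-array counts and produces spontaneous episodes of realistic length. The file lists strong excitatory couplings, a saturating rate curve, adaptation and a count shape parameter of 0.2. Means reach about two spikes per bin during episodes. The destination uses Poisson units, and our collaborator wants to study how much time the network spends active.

Time spent active depends on how episodes stop, so copying only the weights worries me. Our negative-binomial model leaves a bin empty with probability (1 + λ/r)^(−r). For mean λ = 2 and shape r = 0.2, that is about 62%, against 14% for Poisson. Between episodes, the distributions barely differ.

Near saturation, an unusually large count achieves little, whereas several zeros can let excitation collapse. I would be removing something that probably terminates episodes. They should stay frequent and get longer, inflating the very quantity our collaborator wants. A Poisson refit is no remedy, as it would probably yield couplings that hardly burst.

I'll keep the parameters, draw an independent g from Gamma(shape 0.2, scale 5) per electrode and bin, and have each unit sample Poisson(gλ). This recreates the original counts exactly in distribution.

The mechanism has only qualitative support, from cortical culture, and adaptation alone might end our spinal episodes. I'll therefore run freely with and without g, comparing durations, sizes, intervals and recruitment order with the data.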